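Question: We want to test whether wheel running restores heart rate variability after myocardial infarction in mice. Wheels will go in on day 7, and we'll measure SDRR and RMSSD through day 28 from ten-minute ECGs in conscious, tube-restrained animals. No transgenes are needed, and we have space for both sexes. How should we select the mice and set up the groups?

Best answer: A rescue experiment needs a visible deficit. If healthy controls already score near the minimum under your test, injury opens no gap, and successful repair has none to close.

In a tube, the usual C57BL/6 mouse can be just such a control. Its variability is so slight, probably because sympathetic input dominates, that infarction barely reduces it. Running might repair real damage and still be written off as useless.

Select for high variability during restraint. Try C57BL/6 × 129 F1 mice, aged three to six months, which can start three- to fourfold higher and lose 60–80% after infarction. Pure 129 mice are also variable, but are prone to ventricular rupture. Experience differs between labs, so run ten-minute pilots beside a few C57BL/6 and confirm a severalfold difference in your own tubes.

Then set up sham and infarct groups, each with free or locked wheels, and verify on day 7 that there is a deficit to restore. Plan on losing about half of the infarcted hybrids: ten survivors take roughly twenty females or twenty-five males.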